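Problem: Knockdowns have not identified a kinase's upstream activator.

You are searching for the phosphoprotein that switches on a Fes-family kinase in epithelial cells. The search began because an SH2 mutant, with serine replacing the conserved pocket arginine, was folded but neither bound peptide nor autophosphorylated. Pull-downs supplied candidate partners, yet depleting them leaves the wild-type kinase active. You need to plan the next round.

The natural first move is to widen the screen or deplete candidates in pairs. Both assume that the mutant proved an activating ligand exists. However, a folded SH2 domain lacking this arginine may have an altered kinase-activating face regardless of ligand, so there may be no essential partner to find. This perturbation is documented for just one substitution, so examine yours before screening further.

**Check:** Produce the parent and serine domains with ¹⁵N labelling. Leave out ligand, match sample conditions, and measure ¹H-¹⁵N HSQC spectra. With the peaks assigned, plot √[ΔδH² + (0.14 × ΔδN)²] against residue number. Note absent signals and bars about two standard deviations over the baseline of small shifts. Display these on an active-conformation model and inspect the interdomain interface.

**Action:** Continue the search if the differences stop at the pocket. If they include the interface, pause it. Such shifts may merely reflect the lost charge, but your premise now needs independent support. Seek a nonbinding variant with an unperturbed interface, or show that phosphopeptide activates the purified normal enzyme.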